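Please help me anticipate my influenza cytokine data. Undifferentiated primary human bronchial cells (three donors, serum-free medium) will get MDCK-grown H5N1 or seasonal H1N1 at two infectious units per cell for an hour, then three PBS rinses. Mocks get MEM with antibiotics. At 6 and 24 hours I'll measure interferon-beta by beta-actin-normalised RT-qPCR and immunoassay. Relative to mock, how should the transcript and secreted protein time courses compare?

At two infectious units per cell, roughly 85% of cells should nominally be infected, so you will mostly see one synchronised round. The transcript reflects production at that moment, whereas protein accumulates in the medium after a delay.

Your mocks lack MDCK supernatant, so endotoxin in the stocks could conceivably be mistaken for a viral effect. However, bronchial cells respond weakly to it, especially without serum to supply soluble CD14 and LPS-binding protein, and it induces little interferon-beta in them. With only an hour's exposure and three rinses, it is very unlikely to rival viral RNA sensing.

Influenza host shutoff can also lower beta-actin mRNA, inflating normalised values, perhaps severalfold by 24 hours. That could blur a modest difference between times or strains, so check the raw actin Ct at equal RNA input. It is unlikely to explain induction of tens to hundreds of times over mock, and it cannot affect the immunoassay.

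I would expect the transcript to lead and the protein to follow. At 6 hours, mRNA should be above mock while secreted protein is low or undetectable. By 24 hours, protein should have accumulated, while the transcript may be still high or already declining. H5N1 will probably give the stronger response, depending on the strains. Mock protein, and possibly H1N1 protein, may remain below detection, so use a sensitive assay and report concentrations rather than fold changes.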